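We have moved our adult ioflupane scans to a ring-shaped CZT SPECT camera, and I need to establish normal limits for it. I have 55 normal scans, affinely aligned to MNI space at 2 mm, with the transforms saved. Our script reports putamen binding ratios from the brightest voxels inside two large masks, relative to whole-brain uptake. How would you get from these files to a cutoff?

Most people would average the brightest 1,250 voxels in everyone and set a cutoff from that distribution. That would build head size into your limits. Striatal volume rises only as intracranial volume^0.4, so affine alignment leaves small heads with disproportionately large striata. A constant count then picks out just the peak and reads too high.

Let the count vary instead. From each native-to-template matrix, expressed in millimeters without voxel scaling, take DET = |det(A[:3,:3])|. Values should center near 1.4 and be highest for your smallest heads. Average the brightest **N = round(1250 × DET^0.6)** voxels per side, making sure the masks have plenty of room. Divide by reference uptake, subtract one, and keep the lower side. Only then derive your cutoff, because normal ratios will run about 10% below fixed-count values.

The geometry should hold for CZT detectors, but confirm it on yours. Plot your normal ratios against DET both ways, looking for less scatter and a weaker, though probably still positive, trend.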